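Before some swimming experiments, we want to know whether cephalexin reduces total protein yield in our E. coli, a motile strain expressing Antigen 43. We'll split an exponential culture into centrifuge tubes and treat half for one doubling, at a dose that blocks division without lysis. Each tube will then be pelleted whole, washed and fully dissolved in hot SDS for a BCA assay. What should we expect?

Loss of protein from burst cells is the natural concern, but your dose doesn't lyse them.

Treatments that alter shape can also alter how cells associate, which spoils measurements that assume independent particles. Here cephalexin may well increase Antigen 43 clumping, and for comparing motion in dense suspensions you would want a validated Δflu strain without the adhesin. Clumping, however, only changes where the protein sits in the tube. You collect and dissolve all the cells, so they count equally whether joined or free.

Expect roughly equal yields, because over a short treatment the cells keep adding mass while division is blocked. You should have about half as many cells, each about twice as large. Keep your strain, run the assay with standards in the same SDS buffer, and report protein per tube.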